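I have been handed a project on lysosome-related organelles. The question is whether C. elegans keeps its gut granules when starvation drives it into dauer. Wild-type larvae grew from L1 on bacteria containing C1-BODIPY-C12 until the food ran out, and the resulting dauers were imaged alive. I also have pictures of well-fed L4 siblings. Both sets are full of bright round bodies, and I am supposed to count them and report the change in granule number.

Before counting, I need to know whether I would be counting the same thing in both sets. At L4, I expect this dye to be brightest in gut granules. But in newly formed daf-2 dauers, the bright bodies are mostly lipid droplets. If my dauers behave similarly, I could report that granules are retained when I have really counted fat stores.

I cannot simply rename them droplets, either. The evidence for that is narrow, and it does not cover wild-type animals that became dauers through starvation. I need a test in these dauers.

First, I will grow wild type beside a glo-4 mutant in the same background, since glo-4 removes gut granules. Both get the same dye from L1, because dauers do not feed.

Second, I will confirm that the animals are dauers and collect them at the same time after entry. The 48-hour schedule for daf-2 at 25°C will not date a starving plate, so I must watch the cultures.

Third, I will image both strains with identical settings. This is the comparison that decides the project. Showing that glo-4 loses its bright puncta at L4 would tell me nothing certain about dauers.

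If the bright bodies disappear in mutant dauers, they were probably gut granules, and I can proceed with the count. If the pattern persists, granules contribute little to it, and I will need an independent granule marker to answer the original question.

Fourth, if they persist, I will look for positive evidence before calling them droplets. Oil Red O in fixed siblings should give the same pattern, and CGI-58::GFP should sit at the surface of bodies labelled with the red dye.

Finally, I will record how the dauers were induced, their age and the labelling method. At most I will say what the majority of the bodies are, without attaching a percentage.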